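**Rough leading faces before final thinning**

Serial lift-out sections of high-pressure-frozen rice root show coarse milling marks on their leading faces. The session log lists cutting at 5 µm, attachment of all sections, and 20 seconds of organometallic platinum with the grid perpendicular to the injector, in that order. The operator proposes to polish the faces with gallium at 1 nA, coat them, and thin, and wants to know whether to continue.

Continue as proposed. Polishing followed by coating falls short when the beam enters a bare section top, which probably grooves the face and leads to curtains. Here the log shows that platinum reached the tops after cutting, so they are already protected. Polish at 30 kV and 1 nA, coat the faces for about 60 seconds at the milling angle, and thin normally. Because this preparation has worked unevenly across labs, confirm that the faces are smooth before coating and that the finished platinum band is intact by cryo-TEM.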